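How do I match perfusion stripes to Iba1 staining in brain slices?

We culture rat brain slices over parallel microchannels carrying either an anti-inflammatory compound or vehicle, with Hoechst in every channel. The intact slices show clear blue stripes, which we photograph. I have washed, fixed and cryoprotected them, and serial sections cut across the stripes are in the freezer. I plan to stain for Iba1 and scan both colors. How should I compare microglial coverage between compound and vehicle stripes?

Best answer: Scan the Hoechst before any liquid touches those slides. It can stay localized through fixation and cutting, then spread to every nucleus on wetting, probably because leftover dye reaches cells that are now permeable. Your final scan could show widened stripes or none. Even a quick look in PBS carries this risk.

1. Warm the slides in a closed box with desiccant, then air-dry them in the dark.
2. Image whole sections without mountant or coverslip, including their outlines. Check the stripes against your photographs and channel spacing.
3. Stain those sections for Iba1 and rescan.
4. Align the scans by edges and holes, never by Iba1 signal.
5. Transfer stripe centers from the dry scan. Compare Iba1-positive area divided by tissue area in compound and vehicle strips of equal width and depth. Alignment error should be much smaller than strip width.

Avoid using the gaps as untreated controls, since compound may reach them. The spreading is a qualitative observation from tumor slices, so image a spare brain section before and after wetting.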